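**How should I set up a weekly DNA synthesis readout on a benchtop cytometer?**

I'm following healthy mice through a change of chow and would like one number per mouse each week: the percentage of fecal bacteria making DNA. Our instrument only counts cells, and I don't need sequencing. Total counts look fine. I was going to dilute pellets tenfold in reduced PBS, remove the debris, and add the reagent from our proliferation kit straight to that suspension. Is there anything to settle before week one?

**Best answer:** Make your incubation medium from equal parts fecal supernatant and reduced brain heart infusion with hemin. Assuming your kit uses EdU, bacteria left in diluted fecal liquid will show essentially no labeling in three hours, probably because they can't replicate there. That happens before the sample reaches any instrument, so you could collect weeks of background. With half broth, expect about the signal you'd get in full broth.

Pellet and wash the cells, resuspend in reduced PBS, and dilute 1:10 into the medium. Give them 20 µM EdU anaerobically for three hours at 37°C. Fix with 40% ethanol, click with 5 µM far-red azide, wash, and stain with SYBR Green. Your weekly number is the percentage of SYBR-stained cells that are far-red positive, minus that percentage in a clicked tube lacking EdU.

The ratio comes from just one lab, so carry a broth-only tube on each diet. Signal in that tube alone points to your medium.

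Label your graph "replication potential", since you're measuring what cells do with broth available, which may differ from what they did in the mouse.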